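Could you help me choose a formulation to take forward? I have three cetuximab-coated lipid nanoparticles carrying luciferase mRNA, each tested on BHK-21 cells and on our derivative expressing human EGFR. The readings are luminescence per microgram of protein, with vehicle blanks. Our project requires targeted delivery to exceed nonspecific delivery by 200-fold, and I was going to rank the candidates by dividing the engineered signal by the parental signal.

That ratio could reject a good formulation. Cetuximab misses mouse EGFR but may recognize hamster EGFR, and even a 1% contribution caps your ratio near 100.

Retest both lines with and without saturating free cetuximab, added an hour early and kept present. Subtract vehicle blanks to get unblocked U and blocked B, then rank by (U − B)/B in the engineered cells. Reproducibly positive parental U − B suggests that your original denominator included receptor-dependent delivery. Evidence for hamster recognition is limited, so confirm it by knockdown before naming the cause.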